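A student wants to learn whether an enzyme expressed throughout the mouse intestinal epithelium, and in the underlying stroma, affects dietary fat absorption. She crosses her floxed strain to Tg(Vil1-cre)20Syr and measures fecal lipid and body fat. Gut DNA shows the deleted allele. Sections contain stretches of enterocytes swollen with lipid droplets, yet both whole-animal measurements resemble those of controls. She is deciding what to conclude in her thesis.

**Question 1. May she conclude that the enzyme is unnecessary for fat absorption?**

No. PCR detects deletion without showing that it is complete. The stretches between the swollen cells may descend from unrecombined crypts and absorb enough fat for the whole mouse.

Her driver makes this plausible. Paired with floxed Lsd1, it typically leaves between a tenth and two-fifths of the epithelium undeleted, and the animals seem fine. The fully deleting Villin-Cre 1000 line, JAX 021504, instead gives underweight mice with diarrhea. Which Villin-Cre she uses could thus decide her answer.

**Question 2. How should she build a cohort that can settle the matter?**

She should first stain her stored sections for the enzyme. If positive patches recur, she should proceed as follows.

1. She obtains 021504, crosses it to fl/fl, and backcrosses Cre-positive heterozygotes to fl/fl. Knockouts and Cre-negative fl/fl controls each make up a quarter of the pups.
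2. Before enlarging the colony, she stains Swiss rolls from the duodenum, jejunum, ileum and colon of several knockouts, checking that stroma remains positive.
3. She computes escape as enzyme-positive crypts divided by all crypts scored in each segment of each animal. This is the deciding step. With no known safe allowance, she needs almost zero, or another driver.
4. She starts weighing by two weeks, to cover the change to solid food.
5. She measures escape again in the animals that supply her final lipid data.

**Question 3. What else should she check, and what remains uncertain?**

She can delete in adults with separately validated Villin-CreERT2, giving both groups 2 mg of tamoxifen by gavage on five consecutive days and allowing four weeks or more for Paneth cell turnover. This does not replace lifelong deletion.

Masking is inferred from a single gene, and results elsewhere are inconsistent, so she must see whether full deletion actually changes fecal lipid. Her mosaics remain valuable for comparing droplets in adjacent mutant and normal cells.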